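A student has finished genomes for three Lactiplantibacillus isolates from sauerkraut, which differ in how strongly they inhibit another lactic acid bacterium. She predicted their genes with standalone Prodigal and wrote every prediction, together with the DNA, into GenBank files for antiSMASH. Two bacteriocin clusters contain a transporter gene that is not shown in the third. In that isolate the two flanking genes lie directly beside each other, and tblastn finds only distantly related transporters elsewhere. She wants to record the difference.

**Question 1. When can supplying an annotation make antiSMASH miss a conserved gene?**

It can happen when the annotation software has already removed the gene. Default Prokka rejects coding sequences that overlap predicted RNAs, including weak tRNA calls on the other strand, and antiSMASH does not repeat gene finding on annotated records. The remedy then is to submit the unannotated assembly.

**Question 2. Does this student need to repeat her run that way?**

She does not. Her files contain every Prodigal prediction, and no RNA overlap filter was ever applied. Submitting raw DNA would simply call on the same gene finder again. Her existing results are suitable for comparing proteins and gene order.

**Question 3. How should she score the transporter?**

She should score it as absent from the third isolate. The sequence is complete, the neighbours leave no room for it, and the translated search finds no counterpart. Whether this loss affects inhibition is a separate question, which she could test by restoring the gene.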